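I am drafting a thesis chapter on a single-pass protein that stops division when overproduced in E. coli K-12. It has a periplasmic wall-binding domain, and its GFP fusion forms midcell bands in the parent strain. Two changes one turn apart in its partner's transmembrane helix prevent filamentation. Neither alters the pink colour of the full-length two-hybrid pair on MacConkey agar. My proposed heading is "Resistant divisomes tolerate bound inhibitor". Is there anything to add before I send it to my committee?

Hold that heading until you have seen the GFP fusion in both resistant strains. Equally pink colonies are compatible with an almost complete loss of midcell recruitment. This discrepancy is not widely documented, but you already own the reagent to check for it.

Use chromosomal replacements, because any remaining wild-type partner could still attract inhibitor. Add a red division marker and report the percentage of red rings that are also green. Run an anti-GFP blot too, as cleavage or low abundance could mimic failed recruitment. Should the fusion be rapidly degraded, delete the responsible protease in every strain you compare.

For the binding figure, see whether the membrane anchor alone is stable and reaches midcell. Pick your probe on that basis, even if it causes no filamentation. Plate it against the parental and both altered partners, next to your original pairs, then back up the comparison with replicated co-immunoprecipitations scaled to wild type.

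If rings lack green, anchor binding falls and inhibitor-free cells are of normal length, retitle the chapter around impaired recruitment. Tolerance remains a candidate if the bands persist.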